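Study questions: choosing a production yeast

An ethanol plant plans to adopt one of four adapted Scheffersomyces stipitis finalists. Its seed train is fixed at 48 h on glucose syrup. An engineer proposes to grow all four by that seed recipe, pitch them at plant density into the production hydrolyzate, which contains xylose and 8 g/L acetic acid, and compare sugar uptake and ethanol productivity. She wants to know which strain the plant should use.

Question 1. When does relying on one preculture sugar give a misleading picture of these yeasts?

Answer. It misleads when the aim is to find all the improved strains in a dense, defined-medium xylose screen with 5–15 g/L acetic acid. Among adapted derivatives of NRRL Y-7124, glucose-grown and xylose-grown cells produce different leaders there, and a single ranking can leave out around half of the good candidates.

Question 2. Which detail determines whether the engineer needs a xylose preculture too?

Answer. The plant's seed train is fixed, and her test copies it. Whatever effect growth history has, and whatever causes it, her flasks will include the same history as production. A strain that excels only after growth on xylose would never get to show that advantage at this plant.

Question 3. How should she proceed?

Answer. She is already at the final selection in the real feed, so she should follow her proposal. She should run replicate fermentations from the glucose syrup seed, compare volumetric and specific rates, and recommend the best performer.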